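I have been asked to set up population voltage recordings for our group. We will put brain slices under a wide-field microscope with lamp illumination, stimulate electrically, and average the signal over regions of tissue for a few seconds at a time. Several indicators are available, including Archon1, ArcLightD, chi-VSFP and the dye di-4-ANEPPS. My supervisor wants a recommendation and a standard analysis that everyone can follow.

Most people would start by looking up photostability, putting Archon1 at the top, and assuming its baseline is flat. But that reputation belongs to individual cells under powerful red lasers. Our lamp will drive it weakly, and our regions will pool every source of fluorescence. I could underestimate the drift about tenfold and get the order backwards.

My working assumption is that Archon1 will look dimmest and lose several percent in a few seconds, while the others lose one or two. Fading autofluorescence could explain this, but that has not been established. The supporting evidence is slight, and delivery method, expression and excitation could all change the outcome. My recommendation therefore has to come from our own microscope.

First, and above all, each field gets sweeps with the stimulator off, at the same light level and length as the real ones.

Second, I will quantify those before any filtering, using 100 × (F_start − F_end) / F_start. Resting brightness and absolute loss go in the same table, since dimness alone can inflate a percentage.

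Third, I will put unlabeled tissue under each filter set to learn how bright the background is and how quickly it declines.

Fourth, the standard analysis will subtract the stimulator-off trace from the evoked trace and divide by resting fluorescence. An exponential fitted outside the responses can serve as the trace to subtract instead. In that case I must leave out the tails generously, because they last hundreds of milliseconds and roughly twice as long with ArcLightD.

Fifth, I will run the correction on an independent stimulator-off sweep. Whatever fails to flatten sets the size at or below which we distrust slow events, including apparent hyperpolarizations.

Finally, I will give response amplitude its own column. Archon1 could beat the other proteins on sensitivity while having the worst baseline.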